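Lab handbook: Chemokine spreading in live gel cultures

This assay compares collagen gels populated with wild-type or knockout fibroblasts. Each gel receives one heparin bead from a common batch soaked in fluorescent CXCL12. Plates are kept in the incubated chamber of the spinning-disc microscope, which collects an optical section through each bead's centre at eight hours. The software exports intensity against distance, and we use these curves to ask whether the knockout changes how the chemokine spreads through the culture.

1. Add acquisitions at one, two and four hours. Cells can alter how quickly a bead loses protein, so a faint final gradient may follow a strong early one. Pilot the timing, since experience with explants may not transfer to gels.

2. Record a narrow band inside every bead's rim at each time, using one unsaturated exposure. This is the essential check, because common loading only equalises the start.

3. Record the gel separately in 10 µm rings to 200 µm. Subtract blank-bead backgrounds from rims and rings, then apply one shared scale, which preserves differences in amount.

4. Compare rims by genotype and time first, with confidence intervals. Use a repeated-measures model because each bead is revisited.

5. Compare profile areas and slopes only over the period before rims diverge, if they do. Afterwards, the curves mix culture properties with unequal supply, and dividing by rim intensity cannot be trusted to undo that history.

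6. Report any depletion without assigning a mechanism, since faster release and protein breakdown can both dim a bead.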